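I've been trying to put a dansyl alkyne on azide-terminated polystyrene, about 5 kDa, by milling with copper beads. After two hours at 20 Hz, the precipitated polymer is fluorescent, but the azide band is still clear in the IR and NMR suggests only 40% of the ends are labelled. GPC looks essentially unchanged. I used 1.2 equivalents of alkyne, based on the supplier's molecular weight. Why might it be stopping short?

Most likely the remaining chain ends are trapped in glassy polystyrene, out of reach of the copper.

1. To free them, add toluene or THF at about 0.2 microlitres per milligram and remill at 25 to 30 Hz.
2. The beads may supply too little copper(I). If swelling doesn't help, try one equivalent of sodium ascorbate, which may release it from surface oxide. Keep milling while labelling rises, checking GPC for chain scission. Failing that, add 10 mol% each of CuBr and PMDETA.
3. The alkyne may have run out if the true Mn is lower than quoted, though that alone is unlikely to explain 40%. Recalculate from end group NMR and use two equivalents.

First run a TLC of the precipitation filtrate, since plenty of unchanged alkyne rules out the third cause. The remaining azide means you can resubmit the same polymer, if necessary overnight with CuBr and PMDETA in degassed THF.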